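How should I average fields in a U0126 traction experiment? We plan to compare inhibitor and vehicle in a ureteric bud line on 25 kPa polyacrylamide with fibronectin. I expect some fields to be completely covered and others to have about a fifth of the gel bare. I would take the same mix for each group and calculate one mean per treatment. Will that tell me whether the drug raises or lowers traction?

No. Even with identical mixes, you could average two real, opposite effects into nothing.

With your cells and gels, U0126 traction is below vehicle at about 80% coverage and above vehicle at 100%. The treated cells are the steady ones. Vehicle cells pull close to three times as hard in nearly closed sheets as in closed ones, so your pooled answer would depend on how many fields of each kind you chose.

Make coverage part of the design:

1. Seed both groups at two densities, so that 80% and 100% cultures are ready together after equal time in culture and in drug.
2. Classify fields from the cell images before looking at forces, and record cells per area to compare crowding.
3. Compute root mean square traction over the covered region only.
4. Average within each of the four conditions, and repeat with independent cultures.
5. Plot absolute values, since setting each vehicle group to one would erase the difference between controls.

Report two drug comparisons, each with its coverage, and say which group changes between them.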